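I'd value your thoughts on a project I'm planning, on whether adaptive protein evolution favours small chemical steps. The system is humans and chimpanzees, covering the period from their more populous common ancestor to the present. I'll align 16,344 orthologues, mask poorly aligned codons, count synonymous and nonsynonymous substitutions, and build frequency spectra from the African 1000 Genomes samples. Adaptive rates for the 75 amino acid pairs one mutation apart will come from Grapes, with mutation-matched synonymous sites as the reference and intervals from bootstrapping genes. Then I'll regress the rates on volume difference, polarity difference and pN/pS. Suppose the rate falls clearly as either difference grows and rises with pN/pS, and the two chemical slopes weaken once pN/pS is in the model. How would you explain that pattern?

Grapes uses polymorphism to predict nonadaptive divergence and calls the remainder adaptive. This approach, developed largely on Drosophila, assumes that the population size shaping present polymorphism represents that during divergence. Humans and chimpanzees violate the assumption because their ancestor was more populous, and the resulting bias depends on selection strength, so it could create a trend across amino acid pairs.

Its direction matters, however. Mildly deleterious variants segregating today would have been removed more efficiently in the larger ancestor. The method therefore overpredicts nonadaptive divergence and underestimates adaptation. For a gamma distribution of fitness effects with broadly similar shape across pairs, that error scales with the nonadaptive rate, making it largest for similar amino acids with high pN/pS. Contraction alone would thus make adaptive rates rise with chemical difference and fall with pN/pS, the opposite of the supposed pattern.

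Shared data are another concern, since polymorphism enters both pN/pS and the adaptive estimate. Yet a chance excess of nonsynonymous polymorphism raises the former and tends to lower the latter, again opposing the result.

The likeliest explanation is therefore that adaptive substitution really does favour small chemical steps, with contraction probably flattening the slopes. Large changes in volume or polarity more often disrupt packing and solvation, whereas small ones more often adjust a protein without overshooting its optimum. The chemical slopes weaken because pN/pS summarises much of the same tolerance to an exchange. That attenuation indicates shared information, without making chemistry irrelevant or proving causal mediation.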